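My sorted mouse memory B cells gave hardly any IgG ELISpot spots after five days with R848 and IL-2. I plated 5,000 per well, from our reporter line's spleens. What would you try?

I'd first check how many of the sorted cells are actually IgG+. If your reporter is an AID fate mapper, most labeled non-GC cells can be IgM+, and R848 with IL-2 won't switch them efficiently. Your 5,000 might contain very few IgG precursors. In some constitutive Aicda-cre lines, though not all, many are naive cells labeled during development. Suspect this if CD93+ transitional cells are labeled nearly as often as mature cells.

Next time, sort IgM- IgD- reporter-positive cells and develop both total IgM and total IgG spots, with unsorted splenocytes stimulated alongside. Plenty of IgM from your original gate points to the starting population. Few spots of either kind from sorted cells suggests poor survival, while no IgG even from splenocytes implicates the reagents or plate.

Sparse, purified mouse B cells die readily, so culture them in round-bottom wells with about 100,000 irradiated splenocytes, 1 µg/mL R848, 10 ng/mL IL-2 and 50 µM 2-mercaptoethanol, and include a feeder-only control. Count live cells on day three or four, wash, and transfer serial dilutions to the ELISpot plate overnight. If survival stays poor, use CD40L/BAFF feeders with IL-4 and IL-21, remembering that these also induce switching.

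If you coated with antigen, 5,000 cells may simply include almost no specific ones. Enrich with an antigen probe or plate at least ten times more.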